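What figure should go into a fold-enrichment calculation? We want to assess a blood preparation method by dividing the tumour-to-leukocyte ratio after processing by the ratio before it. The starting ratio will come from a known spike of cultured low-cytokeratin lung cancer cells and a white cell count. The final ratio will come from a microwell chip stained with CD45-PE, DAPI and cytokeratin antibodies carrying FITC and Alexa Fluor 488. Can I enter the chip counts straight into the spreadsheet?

Change the stain before collecting those counts. Dye-conjugated cocktails like yours miss about nine-tenths of low-cytokeratin lung cells in spiked blood on microwell chips. Only your final ratio depends on staining, so the error does not cancel and enrichment comes out far too low.

Use unlabelled CK3-6H5, AE1 and AE3, wash, and follow with Alexa Fluor 488 anti-mouse IgG1. Choose a CD45 antibody outside that subclass, such as 5B1. Detection then reaches about half to three-quarters. Calculate enrichment from these counts and report it as a conservative estimate.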